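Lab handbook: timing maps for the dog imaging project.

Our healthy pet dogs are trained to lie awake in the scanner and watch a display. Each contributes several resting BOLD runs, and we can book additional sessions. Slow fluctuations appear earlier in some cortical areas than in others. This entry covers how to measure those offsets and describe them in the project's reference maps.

Treat cortical offsets as most likely reflecting local hemodynamic response timing, and test that reading with a synchronous stimulus. Calling them blood travel time probably overstates transport, because tissues responding at different speeds turn one simultaneous event into an apparent wave. The evidence is limited, human and inconsistent across labs, so check it in our dogs.

1. Filter resting runs to 0.01–0.1 Hz and upsample to about 0.2 seconds. This isolates slow fluctuations and allows fine shifts.
2. Find the τ within ±6 seconds that maximizes corr[voxel(t+τ), gray matter mean(t)]. This gives the global lag map, with positive values marking later voxels.
3. Retain peaks above about 0.3, checking the cutoff against an autocorrelation-adjusted null for the run length. Chance matches can draw false propagation paths.
4. Present a wide-field reversing checkerboard, 6 seconds on and 24 seconds off, and map lags against the activated region's mean. This is the key step, because nearly simultaneous activation exposes differences in local response.
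5. If resting data are plentiful, run spatial followed by temporal independent component analysis and map lags against each network's own time course. This reveals whether local signals carry the same delays. Small networks may span too little lag to tell.
6. Center the maps, correlate each with the global map over shared voxels, and test Fisher-transformed correlations across dogs. Agreement means the pattern can arise without a traveling trigger. Avoid aligning network offsets to the global map, which can inflate composite agreement.
7. Shift each voxel earlier by its global lag before considering neural propagation. This approximates a hemodynamic correction. Global signal regression, even with voxelwise shifts, leaves the delays within networks.
8. State the limits alongside the maps. Arrival and response probably covary, veins and sinuses add real transport delay, and the global signal may be partly neural.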